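In a DNA polymerase with a disordered loop whose hinge contacts the primer, a deletion copied from a homolog can severely impair hairpin extension while the loop body is dispensable. Anyone testing only that deletion credits the wrong residues. The defect comes from losing one boundary arginine, and restoring it alone returns activity to about wild type. The arginine may align the primer, although its removal could also strain the hinge.

A deletion that removes both a loop and a substrate contact cannot show which matters, whatever substrate you use. Binding assays do not settle it, because the impaired enzyme can bind DNA normally.

The rescue holds for loop 2 of the isolated *Lates calcarifer* Pol θ polymerase domain extending a short hairpin. It may well carry over to human Pol θ, but dispensability for lesion bypass or end joining shouldn't be assumed.

For any borrowed deletion, check the endpoints against a substrate-bound structure or, failing that, look for conserved edge residues in an alignment. If the deletion removes a contact or conserved edge residue, try hinge-sparing constructs by default, at the cost of one or two extra purifications.

1. Alongside the borrowed deletion, make an interior deletion and an add-back restoring only the suspect residue. In this fish enzyme, pair ΔV2405–R2448 with ΔP2402–P2441 and ΔV2405–M2447, respectively. Both retain roughly wild-type activity.
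2. Titrate all three against wild type on the substrate you care about. A workable hairpin assay uses 0.5–500 nM enzyme, 1 μM hairpin with a poly-dT template, 100 μM dATP and 5 mM MgCl2 for 5 minutes at 37°C. This endpoint assay could miss modest changes in rate or processivity.
3. To confirm that a side chain matters without shortening the protein, change it to alanine with the loop intact. Here, either hinge mutation, R2448A or K2395A, substantially lowers synthesis.

A plain deletion is enough when activity survives, because the segment is then dispensable in that assay. The borrowed deletion also suffices for replicating earlier work or simply obtaining an impaired enzyme. Some loop bodies do matter: in loop 1 of the same polymerase, both an interior deletion and point mutations within it lower activity.

If the add-back restores activity, attribute the defect to the boundary. If rescue is partial, both boundary and body may contribute. If there is no rescue, check folding and try a smaller interior deletion. Credit the body when hinge-sparing deletions and point mutations within it both impair a folded enzyme.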